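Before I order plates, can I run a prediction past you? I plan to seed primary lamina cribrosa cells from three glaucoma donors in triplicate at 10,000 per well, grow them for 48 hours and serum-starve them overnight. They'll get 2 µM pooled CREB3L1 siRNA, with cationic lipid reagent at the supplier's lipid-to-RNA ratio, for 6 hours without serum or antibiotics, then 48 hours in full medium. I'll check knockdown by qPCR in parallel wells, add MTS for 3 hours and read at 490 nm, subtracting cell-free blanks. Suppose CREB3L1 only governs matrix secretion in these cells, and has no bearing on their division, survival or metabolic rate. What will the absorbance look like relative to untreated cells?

MTS reports the number and metabolic activity of living cells, so on your assumption, losing CREB3L1 would leave the signal unchanged. Could the transfection itself hurt them, though? At the usual 10 to 50 nM siRNA, I'd expect little harm, but 2 µM is 40 to 200 times that, and keeping the supplier's ratio scales the lipid up with it. That much cationic lipid damages membranes, and you're putting it on starved primary cells for six hours without serum. I'd expect many to die or detach, and these slow-growing cells won't make up the loss in 48 hours. Neither the blanks nor the qPCR would separate that toxicity from an effect of silencing.

I'd check whether 2 µM was meant to be an intermediate stock, then titrate around 10 to 50 nM, with lipid-only and matched non-targeting siRNA controls. At a tolerated dose, knockdown and non-targeting wells should read alike.

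As written, expect absorbance well below that of untreated cells, possibly near blank, because of transfection toxicity.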